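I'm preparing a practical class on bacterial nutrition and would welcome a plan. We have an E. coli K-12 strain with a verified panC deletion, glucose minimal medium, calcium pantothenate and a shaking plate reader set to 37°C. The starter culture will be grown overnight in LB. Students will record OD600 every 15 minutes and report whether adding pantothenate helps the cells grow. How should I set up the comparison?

The standard design compares cultures with and without the vitamin at the optimal temperature, and its weakness is that it can miss a benefit in bacteria that make the vitamin themselves. Their own supply may keep pace at the optimum and limit growth only at another temperature. Laboratories disagree on how widely this happens, so with such a strain you would check by piloting cooler and warmer runs.

Your strain lacks panC, which encodes the enzyme for the last step of pantothenate synthesis. It needs an outside supply at 37°C as well, so the standard design is right.

Wash the starter in unsupplemented medium and dilute it to about OD600 0.0001 to limit carryover from the LB. Set up replicate wells with and without pantothenate, add cell-free blanks, and run at 37°C. Have students fit ln(blank-corrected OD) against time during exponential growth and calculate doubling time as ln2/slope. Rehearse once to confirm that only the supplemented wells show sustained growth. If both sets grow, look for stray pantothenate or contamination.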